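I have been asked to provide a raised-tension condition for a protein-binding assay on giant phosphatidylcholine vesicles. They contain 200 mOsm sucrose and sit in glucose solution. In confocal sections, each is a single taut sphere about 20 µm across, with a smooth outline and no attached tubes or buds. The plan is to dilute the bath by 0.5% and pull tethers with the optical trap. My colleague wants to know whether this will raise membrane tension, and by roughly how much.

The detail that matters is that these vesicles are already taut spheres without tubes or buds. Swelling can leave tension unchanged in folded cells such as neutrophils, probably because the folds release area at almost constant tension. Results in cells are mixed between labs, so that needs checking in each system. My vesicles have nothing to unfold. Incoming water must stretch the bilayer, and I can use the ordinary calculation.

First, I estimate the area demand. The dilution should increase volume by about 0.5%, and A/A₀ = (V/V₀)^(2/3) gives about 0.33% more area. Multiplying by a typical stretching modulus of 240 mN/m gives a rise of roughly 0.8 mN/m. That is an upper estimate, since residual thermal undulations absorb some strain. It is below the several mN/m at which such bilayers usually rupture.

Next, I will pull tethers from the same vesicles before and after dilution, keeping attachment and timing constant. I will image them separately, although the size change will be hard to resolve. A sham exchange with undiluted bath will reveal handling effects, and covering the chamber will limit evaporation.

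Before starting, I will agree with my colleague on the smallest useful rise and plan enough pairs to resolve it. Applying known suction with a micropipette will confirm that the trap detects a tension change.

Then I will convert force to tension with T = F²/(8π²κ), where κ is bending rigidity. Doubling the force means quadrupling the tension. With no cortex attached, this reports bilayer tension directly.

If the rise is too small, I will dilute in further small steps, discarding vesicles that lose their sugar contrast. Any change in protein binding can be cross-checked by aspiration.

I expect tension to rise, and I will go ahead as planned.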